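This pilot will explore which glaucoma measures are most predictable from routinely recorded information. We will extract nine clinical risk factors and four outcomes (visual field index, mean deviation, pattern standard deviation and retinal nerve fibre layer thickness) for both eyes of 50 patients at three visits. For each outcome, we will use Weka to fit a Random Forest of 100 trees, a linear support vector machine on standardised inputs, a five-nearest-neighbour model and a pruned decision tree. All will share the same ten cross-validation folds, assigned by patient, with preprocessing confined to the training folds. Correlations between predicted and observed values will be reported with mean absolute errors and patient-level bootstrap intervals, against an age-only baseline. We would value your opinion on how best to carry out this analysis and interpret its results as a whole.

The analysis is sound as planned, and it should be read as an exploratory ranking of which outcomes improve most on the age-only baseline.

Assigning folds by patient keeps fellow eyes and repeat visits from leaking into testing, while the patient-level bootstrap respects that the 300 records come from only 50 people. One hundred trees leave some randomness, but averaging reduces its standard deviation to about a tenth of a single tree's. Its effect on overall performance will be small beside patient sampling uncertainty, so that setting can stay.

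Pool the held-out predictions and report all sixteen model and outcome combinations, using the same bootstrap resamples for paired comparisons with baseline. Since the outcomes have different scales, compare them by correlation and proportional reduction in mean absolute error, retaining original units for clinical interpretation. Give most weight to gains that recur across algorithms. Visual field index and mean deviation are closely related, so their agreement is expected. Treat outcomes whose differences remain within the uncertainty as tied, and carry the consistent leaders into a larger cohort.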